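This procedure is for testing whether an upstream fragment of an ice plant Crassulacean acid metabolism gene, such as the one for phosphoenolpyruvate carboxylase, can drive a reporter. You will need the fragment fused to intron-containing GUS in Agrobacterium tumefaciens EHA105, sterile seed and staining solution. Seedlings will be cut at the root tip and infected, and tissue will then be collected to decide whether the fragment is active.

1. **Cut and infect at three to five days.** With EHA105 carrying pBISN1, tip removal at this age yields more GUS-positive ice plant seedlings. Those treated at seven days rarely stain, and only in the hypocotyl.
2. **Prepare the inoculum.** Workable conditions are induction in acidic AB-MES with 200 µM acetosyringone, followed by resuspension to 2.5 × 10⁹ cfu/mL in Murashige and Skoog medium.
3. **Co-cultivate for two days.** Then wash and rest the seedlings for a day with timentin to suppress the bacteria.
4. **Save every organ from the first batch.** This step matters most. Although the root bears the wound, pBISN1 gives no staining there. Its signal is predominantly in cotyledons, so collecting only cut roots could make an active fragment seem silent.
5. **Assay equal amounts of cotyledons, hypocotyls and roots separately.** A new promoter may have a different distribution. The reporter's intron ensures that its activity comes from plant cells.
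6. **Choose the tissue for scale-up.** Examine cotyledons first, never record failure from roots alone, and adopt the best-staining organ for the remaining batches.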